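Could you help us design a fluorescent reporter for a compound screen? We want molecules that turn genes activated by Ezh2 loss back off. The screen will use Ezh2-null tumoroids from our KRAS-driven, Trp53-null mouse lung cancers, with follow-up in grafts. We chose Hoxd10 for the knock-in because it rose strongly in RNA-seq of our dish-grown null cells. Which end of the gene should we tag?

Reconsider the locus first, because your reporter will probably be dark before you add any compound. Hox activation occurs in flat cultures of this cancer, while null tumoroids keep those promoters marked with H3K27me3 and silent.

Compare genotypes separately in tumoroids and sorted tumors, checking absolute Hoxd10 counts, since the pattern has had little testing. Choose a gene that rises in both and loses H3K27me3 in tumoroids, starting with the lineage gene Foxp2. Build the knock-in once active EZH2, but not a catalytic mutant, represses your candidate.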